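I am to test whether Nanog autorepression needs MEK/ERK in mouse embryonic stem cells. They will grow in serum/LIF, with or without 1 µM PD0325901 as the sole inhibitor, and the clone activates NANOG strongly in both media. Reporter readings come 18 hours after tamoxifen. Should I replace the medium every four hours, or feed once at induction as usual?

Poor induction would hide repression, but this clone responds well in either medium.

I am, though, trusting one dose to silence a pathway overnight. If activity crept back, it could drive the response and make the pathway look unnecessary. That can happen in 2i, where phosphorylated ERK returns from about eight hours and autorepression persists. Labs differ on this, so anyone using 2i should blot a time course.

But that rebound depends on the second drug in 2i, CHIR99021, and my medium has none. PD0325901 alone in serum/LIF holds ERK down through 24 hours, which covers my assay. I'll feed once, pair induced and uninduced wells in each medium, and read three biological replicates at 18 hours.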